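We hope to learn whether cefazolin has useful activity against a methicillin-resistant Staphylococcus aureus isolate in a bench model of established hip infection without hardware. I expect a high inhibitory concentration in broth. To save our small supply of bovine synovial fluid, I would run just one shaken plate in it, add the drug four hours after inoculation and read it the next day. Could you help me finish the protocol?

A fixed four-hour wait leaves you not knowing what you treated. In shaken bovine synovial fluid, S. aureus progresses from microscopic aggregates to visible clumps within hours, and an infected hip can harbour both. Inhibition in that fluid can require much more drug than in broth, especially with later dosing. Results are mixed across labs, though, and in artificial joint fluid methicillin-resistant strains can become more sensitive to cefazolin, so measure the direction for yours.

Spend a little fluid on a pilot. Shake 50 µl wells containing about 10^5 colony-forming units/ml at 37°C and 200 rpm. Check them hourly, and size aggregates microscopically at 2, 6 and 9 hours and overnight. Should none appear, compare only fluid and broth.

If they do grow, treat one set at 5–30 µm and another once clumps are visible, adding 50 µl of double-strength cefazolin in the same fluid. Match loads using counts from dispersed parallel wells, and include broth and fluid treated at inoculation. Measure inhibition and killing after 24 hours, and drop to one size only if both measures agree.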